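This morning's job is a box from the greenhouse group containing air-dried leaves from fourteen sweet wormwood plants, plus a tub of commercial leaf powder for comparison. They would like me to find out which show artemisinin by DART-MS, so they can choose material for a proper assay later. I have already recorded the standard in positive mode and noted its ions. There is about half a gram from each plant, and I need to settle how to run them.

A DART spectrum reflects whatever is releasing molecules along the sampling path, including debris from previous samples. That makes containment my first concern. The powder is the obvious source, but these feathery leaves could scorch and break up in forceps, leaving one plant's signal under the next.

Cellulose filter paper will catch the fragments and still let desorbed compounds through. With gloves on, I'll double a 7 cm disc over twice, settle 10 mg of leaf or 20 mg of powder in the cone's point, and clamp the opening. The point belongs on the central gas line, at the same height every time, with source and inlet 3 cm apart.

I'll try half-minute runs in 3 L/min helium, setting gas and grid to 350 °C and 50 V for leaves, and 200 °C and 350 V for powder. Artemisinin is heat-sensitive and these values aren't established optima, so I'll tune on triplicate portions first.

An empty cone will precede each setting and follow each strong plant, when I'll also look for specks and browning. I'll report detection only and leave ranking to the assay.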